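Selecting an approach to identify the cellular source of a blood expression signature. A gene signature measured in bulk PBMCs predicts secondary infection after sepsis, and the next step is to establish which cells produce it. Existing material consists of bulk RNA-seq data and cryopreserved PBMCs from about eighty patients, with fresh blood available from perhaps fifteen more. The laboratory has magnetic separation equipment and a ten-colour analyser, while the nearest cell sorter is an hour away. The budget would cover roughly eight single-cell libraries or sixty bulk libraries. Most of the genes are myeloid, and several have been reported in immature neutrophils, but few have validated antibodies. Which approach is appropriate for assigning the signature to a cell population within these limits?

Use the fresh blood for bulk RNA-seq of magnetically separated fractions. The leading candidates, low-density neutrophils, survive freezing poorly, so the cryopreserved PBMCs could wrongly point to monocytes. Sequencing fractions also avoids needing antibodies against the signature's products.

1. Score the existing data against references that include immature neutrophils, to see whether the signature behaves as one module or several.
2. From ten fresh patients, prepare PBMCs within two hours using the original protocol. Select CD14 cells first, then CD66b cells from the flow-through. In sepsis, CD66b beads can also capture CD66b-low monocytic cells, whose transcripts would then be credited to neutrophils.
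3. Sequence the input, both positive fractions and the remainder, using forty libraries. Record cell counts and RNA yields, since each fraction's contribution depends on both expression and its share of the RNA.
4. Stain every fraction for CD45, CD66b, CD10, CD16, CD11b, CD14, HLA-DR and viability, to measure contamination and maturity. Plot CD66b against CD14, since CD66b positivity alone can overstate neutrophil purity.
5. Reserve the remaining patients and twenty libraries for subdividing the leading fraction. For neutrophils, use untouched enrichment followed by CD10 selection, or travel to the sorter.

A convincing source is enriched for the signature and accounts for most of the input signal across patients.

Single-cell sequencing is the better choice if the initial analysis suggests a state that surface markers cannot separate. It would need fresh cells, a neutrophil-compatible method and relaxed count filters, and would consume the budget on about eight libraries.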